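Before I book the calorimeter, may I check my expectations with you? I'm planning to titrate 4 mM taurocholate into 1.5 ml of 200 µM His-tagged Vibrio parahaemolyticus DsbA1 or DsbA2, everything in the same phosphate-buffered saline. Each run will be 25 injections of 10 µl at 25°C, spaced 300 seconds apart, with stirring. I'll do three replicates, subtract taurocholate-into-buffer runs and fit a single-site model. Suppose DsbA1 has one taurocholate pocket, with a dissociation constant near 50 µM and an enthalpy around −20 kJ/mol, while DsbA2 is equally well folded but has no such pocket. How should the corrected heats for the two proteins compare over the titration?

On the face of it, DsbA1 should give a binding curve and DsbA2 almost nothing. With 200 µM protein and a 50 µM dissociation constant, c is about 4, so the curve will be rounded but fittable. Each injection delivers 40 nmol, and roughly three quarters of the first will bind, releasing about 0.6 mJ, which is easily measured. You'll pass one equivalent around injection eight and finish a little above three.

Could taurocholate, being a detergent, stick to both proteins and blur the difference? That would matter mainly near its critical micelle concentration, which is several millimolar, whereas the cell only reaches roughly 0.6 mM. A folded, soluble protein without a pocket should bind very little of such a mild bile salt at that level. Any micelles in the syringe will disperse on injection, and your buffer runs subtract that heat.

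So your expectation holds. DsbA1 should give clear exothermic heats that taper towards zero as it approaches about 90% saturation, while DsbA2's corrected heats stay flat and near zero throughout.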